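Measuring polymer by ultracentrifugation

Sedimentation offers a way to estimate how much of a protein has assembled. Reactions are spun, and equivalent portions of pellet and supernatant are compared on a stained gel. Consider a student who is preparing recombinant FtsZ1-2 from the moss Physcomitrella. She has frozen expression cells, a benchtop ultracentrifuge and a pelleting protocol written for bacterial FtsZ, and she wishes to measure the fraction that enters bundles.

A rotor collects precipitate as readily as polymer. At the pH of 6.5–7.5 typical of bacterial protocols, moss FtsZ1-2 and its partner FtsZ2-1 aggregate, so a heavy pellet may say nothing about assembly. Increasing KCl to reduce the background is counterproductive, since this too makes them insoluble.

The decisive choice is therefore a buffer about three pH units higher. The student should extract and purify at pH 9.5 in 50 mM glycine, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, removing any tag in the presence of 0.5 mM GDP. Reactions belong in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, adjusted with KOH to exclude inhibitory sodium.

After a clearing spin, she incubates 7.5 µM protein for ten minutes at 25 °C, with and without 5 mM GTP, and centrifuges both tubes. For each she calculates pellet/(pellet + supernatant). The difference estimates the GTP-dependent sedimentable fraction.

Because the solubility evidence is only qualitative, the tube lacking GTP is also her check that the buffer suits her preparation.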